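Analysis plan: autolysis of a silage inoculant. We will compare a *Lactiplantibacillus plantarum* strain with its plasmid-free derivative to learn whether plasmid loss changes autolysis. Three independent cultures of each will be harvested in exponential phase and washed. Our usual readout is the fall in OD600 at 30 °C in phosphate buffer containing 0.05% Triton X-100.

Each culture will be split four ways: with and without Triton, at 30 and 37 °C. Plain buffer at 37 °C will be a main comparison. In some lactococci, a difference visible there disappears with detergent, while plain buffer at 30 °C gives only weak lysis. Whether *L. plantarum* behaves similarly needs checking.

We will calculate percentage lysis as 100 × (1 − ODt/OD0) from blank-corrected readings and judge each condition's strain gap against variation between cultures. We will call the strains alike only after examining the detergent-free 37 °C curves.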